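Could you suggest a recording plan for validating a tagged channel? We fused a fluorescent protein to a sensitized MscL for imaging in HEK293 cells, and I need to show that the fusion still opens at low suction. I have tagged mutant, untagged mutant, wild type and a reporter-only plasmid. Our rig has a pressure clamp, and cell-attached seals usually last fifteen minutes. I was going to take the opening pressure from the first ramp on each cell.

The first ramp could make both mutants look like wild type. Early suction often evokes partial responses, probably because the cytoskeleton resists stretch, and these can put a sensitive channel's threshold at nearly twice its later value. Base your decision on the full responses that tend to emerge with repetition.

1. Use matched 6–10 MΩ pipettes for all constructs.
2. In pilot recordings, settle on a ramp rate, rest interval and maximum cycle count. Ten cycles is a sensible first try, though no optimum is known.
3. Take each ramp to about 150 mmHg, even if small events appear sooner. Release, wait for recovery, and repeat until you have several full responses or reach your limit.
4. Have someone sort the sweeps without seeing construct or pressure. Bursts of small events are partial. Larger, less noisy currents that shut sharply on release are full. Exclude sweeps that do not regain baseline.
5. Note the measured pressure at the first evoked current or clear change in slope.
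6. Calculate separate partial and full means for each patch, since pooling dilutes differences. Compare constructs on the full means, counting each cell once.
7. Report partial thresholds, cycles needed to convert and the share of patches that never do. Leave their full thresholds blank.

Plot threshold against cycle to confirm that full responses have settled, and verify that the same protocol evokes nothing comparable in reporter-only cells. Support for this approach is limited and comes from neurons, so also record excised patches, whose thresholds should agree with your full responses.

Before judging the tag, make sure the untagged mutant separates from wild type. Then estimate the difference between tagged and untagged mutant, with a confidence interval. Agreement between those two means little unless your assay can detect the sensitization.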